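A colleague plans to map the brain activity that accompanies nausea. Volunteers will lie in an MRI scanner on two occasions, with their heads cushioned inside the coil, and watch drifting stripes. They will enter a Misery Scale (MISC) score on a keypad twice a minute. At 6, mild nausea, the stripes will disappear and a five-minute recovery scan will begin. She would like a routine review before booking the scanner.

The main omission is a plan for vomiting. Among adults repeatedly oscillated fore and aft with their eyes covered, roughly one in four will at some point retch or vomit within 30 seconds of stopping at 6. Whether stripes do the same is an open question, but someone lying in a head coil could inhale vomit.

She should disclose the possibility at consent, keep bags and cleaning supplies at the scanner, and rehearse getting a volunteer out and onto their side. Everyone needs an alarm bulb and a clear instruction that 6 means the first mild nausea.

She should also pilot the stripes with people seated outside the scanner, adding a yes/no nausea prompt to every score. After five minutes of observation, she should ask when nausea began and how intense it was at the stop. Late reporting calls for retraining, while rapid escalation is a reason to try stopping at 4 or 5, which may or may not protect anyone.

That earlier stop would also remove the nausea she wants to image. I recommend keeping 6, with booking to follow the pilot and the removal drill.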